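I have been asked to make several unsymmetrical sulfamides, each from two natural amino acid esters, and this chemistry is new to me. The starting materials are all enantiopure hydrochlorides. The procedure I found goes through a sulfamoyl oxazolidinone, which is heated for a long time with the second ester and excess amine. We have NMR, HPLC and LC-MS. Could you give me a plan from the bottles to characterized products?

I would change the route so that your esters never meet base while hot. Even as published, the oxazolidinone displacement can give diastereomers, probably through reversible removal of the α-hydrogens. With independent inversion of fractions p and q, the wrong diastereomer accounts for p(1−q) + q(1−p), reaching about half on full racemization. It has the right mass and survives acid washing.

1. In a fume hood, heat the first hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride for 24 hours, between 60 °C and reflux. Add no base, and trap the acidic gases. Try electron-rich aromatic or sulfur-containing substrates on a small scale, because their side chains may react.
2. Remove the volatiles, stir with ether for an hour, filter and concentrate the filtrate. Use this sulfamoyl chloride directly.
3. Make it about 0.14 M in dichloromethane, add 1.1 equivalents of the second hydrochloride and cool in ice.
4. Add triethylamine last, starting with 1.3 equivalents, and stir for 30 minutes at room temperature. Complete neutralization requires about 2.1 equivalents, so recool and add more if the reaction stalls.
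5. Wash with 1 M hydrochloric acid and brine. Save some crude material and chromatograph the rest.
6. Examine both samples for closely paired α, β and carbonyl carbon signals, although some pairs will overlap. Do not write off a second set as a minor impurity. Quantify it from resolved methoxy or NH protons, or by HPLC.
7. Prepare a reference using the opposite enantiomer of one partner, and spike it in to demonstrate separation. Use LC-MS to recognize symmetrical byproducts and chiral HPLC to establish enantiomeric purity.

The evidence for scrambling is slim, covers only aspartate and glutamate derivatives, and does not establish the cause, so measure every product. If a side chain forces you back to the oxazolidinone, use as little base, heat and time as possible, and track the ratio in aliquots.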